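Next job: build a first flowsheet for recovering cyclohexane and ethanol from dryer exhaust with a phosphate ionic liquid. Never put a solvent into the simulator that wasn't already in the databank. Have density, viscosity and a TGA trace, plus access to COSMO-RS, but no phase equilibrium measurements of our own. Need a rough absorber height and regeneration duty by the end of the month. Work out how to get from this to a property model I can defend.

I'll enter the ionic liquid as a nonvolatile pseudocomponent, fit NRTL to COSMO-RS predictions, and anchor it to published measurements. That is defensible for rough sizing if I report ranges.

- For pure properties, I'll enter molar mass, fitted density and viscosity, and negligible vapour pressure. Heat capacity and surface tension can come from ILThermo or a close analogue. Estimated critical constants are only placeholders.
- For COSMO-RS, I'll start with BP-SVP-AM1 for cyclohexane and BP-TZVPD-FINE for ethanol. In diethyl phosphates, FINE can put cyclohexane's activity coefficient severalfold high, inflating solvent flow, while BP-SVP-AM1 tends to run somewhat low and BP-TZVP lower. This may not hold for your liquid, so check all three during validation.
- For mixtures, I'll fit temperature-dependent binaries with alpha at 0.2 to 0.3, checking the dilute limits and cyclohexane's miscibility gap. Water must be included because phosphates absorb it strongly and it could dominate the duty. Air gases go in as Henry components.
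- For validation, I'll compare against published infinite dilution activity coefficients for the nearest phosphates, on an ion-pair basis, and keep the closest level for each solute. If no published liquid is similar, a few days of headspace GC would fill the gap.
- For equipment, I'll start with a rate-based packed absorber at 30 to 40 C and 1.5 times minimum solvent flow, since equilibrium stages hide the viscosity penalty. Regeneration starts as a vacuum flash at 100 to 120 C, subject to an isothermal hold, because ramped TGA overstates stability.

My first calculation is minimum solvent flow for cyclohexane. It will probably control the design, and an absurd flow that survives validation means longer alkyl chains or a separate capture step. Finally, I'll halve and double the activity coefficients and mass transfer coefficients to bracket height and duty.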